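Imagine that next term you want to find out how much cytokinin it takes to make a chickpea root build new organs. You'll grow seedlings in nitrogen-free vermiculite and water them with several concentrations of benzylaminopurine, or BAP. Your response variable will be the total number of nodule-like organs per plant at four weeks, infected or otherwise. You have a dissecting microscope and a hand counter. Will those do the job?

A hurried write-up could go wrong by calling these organs infected nodules. Chickpea given BAP builds pseudonodules without rhizobia, and the older ones look pink inside, although looking is as far as that evidence goes. When somebody wants to know about infection in such plants, they need stained sections and uninoculated BAP controls, because both kinds of structure can have the same colour.

Now read your response variable again. You are counting every nodule-like organ. A pseudonodule adds one to the total, and so does an infected nodule. You could spend a fortnight sorting them by their staining, add the two piles together and arrive at the number you started with. The ordinary count answers your question.

So here is what you do. First, assign pots to concentrations at random, with a solvent-only group and the same amount of solvent throughout. Second, write down what qualifies as an organ before you see the roots. Decide how you will distinguish a rounded swelling from an emerging lateral root, and whether a lobed cluster counts once. Take most care here, because a rule that drifts between pots will distort your curve.

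Third, harvest all the plants at the same age and wash the vermiculite off gently. Fourth, ask a classmate to hide the treatment labels. Spread each root system in a dish of water, work along it from crown to tip under the microscope, and click once for every organ that meets your rule. Fifth, recount a few plants to see that you agree with yourself. Finally, plot organs per plant against concentration, with the pot as your replicate.

The microscope and counter are all you need. Count everything, and label the axis "nodule-like organs per plant".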